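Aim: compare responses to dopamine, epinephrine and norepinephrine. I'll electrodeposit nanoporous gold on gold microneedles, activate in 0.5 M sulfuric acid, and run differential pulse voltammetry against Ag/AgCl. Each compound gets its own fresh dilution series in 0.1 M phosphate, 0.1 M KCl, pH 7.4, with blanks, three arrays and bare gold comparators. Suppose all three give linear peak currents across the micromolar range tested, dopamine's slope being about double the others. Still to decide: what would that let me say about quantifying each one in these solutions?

I'll start with what the buffer does besides holding pH. At 7.4, catecholamines oxidise in air, helped by trace metals in phosphate, and epinephrine cyclises especially quickly once oxidised. Could decay explain dopamine's advantage? The others would have to lose about half their concentration, which is unlikely in fresh solutions measured promptly.

Then there is the gold. Acid activation can coarsen pores, and chloride can etch gold at high potentials, but these peaks lie near 0.2 V, well below that region, and all three compounds meet similarly prepared surfaces. Oxidation products can also foul the electrode, though substantial fouling would tend to bend the calibrations. Repeating a low standard after each series would reveal drift.

The three share a catechol group, so their peaks will largely overlap. That would matter in a mixture, but each solution here contains one known compound.

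I would therefore say that each can be quantified in this buffer, over the tested range, using its own calibration. Dopamine gives about twice the current per micromolar, so using its curve for the others would underestimate them about twofold. Its detection limit would be about half theirs if blank noise is similar. I would not extend the claim to identifying unknowns or resolving mixtures.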